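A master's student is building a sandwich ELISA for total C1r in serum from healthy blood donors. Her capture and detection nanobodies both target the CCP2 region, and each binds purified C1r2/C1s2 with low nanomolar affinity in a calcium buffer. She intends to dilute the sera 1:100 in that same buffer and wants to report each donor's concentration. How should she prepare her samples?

She should dilute the sera 1:100 in PBS containing 5 mM EDTA, 0.05% Tween-20 and 0.5% BSA, with no added calcium. Standards and further dilutions need the same buffer, followed by capture for two hours at 37 °C.

**1. Why doesn't tight binding justify her original buffer?**

Her affinity measurements omitted C1q and tested one nanobody at a time. In serum, nearly all C1r is assembled with C1s and C1q into C1, which probably hides the epitopes. Calcium holds this complex together, so preserving it can leave the wells nearly blank.

**2. Wouldn't a hundredfold dilution release C1r anyway?**

Equilibrium calculations may say so, but detection can fail at that dilution even without added calcium. EDTA dissociates the complex deliberately by chelating its calcium.

**3. How can she tell whether the treatment works?**

The evidence is limited and does not establish complete recovery, so she should test serum and purified C1r with and without EDTA. A gain confined to serum indicates unmasking. Extra EDTA should add no signal, and dilution-corrected concentrations should agree.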